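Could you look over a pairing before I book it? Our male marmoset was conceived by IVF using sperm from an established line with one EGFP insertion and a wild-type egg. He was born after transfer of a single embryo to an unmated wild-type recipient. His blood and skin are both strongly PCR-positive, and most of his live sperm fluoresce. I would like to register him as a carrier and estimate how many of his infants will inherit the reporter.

Go ahead and register him. Positive blood, skin and sperm fluorescence become doubtful when a marmoset has shared the womb with a transgenic or untested sibling, whose blood stem cells can persist in him. Your male was the only embryo in an unmated recipient, so there was no sibling to supply them, and your routine PCR establishes his genotype.

Pair him with a wild-type female and plan for about half the infants to inherit EGFP. That expectation comes from his single inherited insertion, regardless of the exact percentage of glowing sperm.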